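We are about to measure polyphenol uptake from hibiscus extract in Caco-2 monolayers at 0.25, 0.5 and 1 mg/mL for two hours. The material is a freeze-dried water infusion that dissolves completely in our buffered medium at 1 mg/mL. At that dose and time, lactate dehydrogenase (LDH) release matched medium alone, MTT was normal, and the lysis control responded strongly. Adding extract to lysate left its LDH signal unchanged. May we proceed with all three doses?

Rejecting your tolerance result just because it comes from the highest dose would cost you monolayers for little gain. That objection matters when an extract held in ethanol is diluted into aqueous medium. Its hydrophobic constituents may precipitate at high concentrations, so a weaker mixture can injure cells more than a stronger one.

Your material is a water infusion and is completely dissolved at the top dose. Diluting it therefore lowers exposure to every constituent. Your lysate control also shows that the extract is not masking released enzyme. The usual inference is reasonable, and you can proceed with all three doses.

Prepare the 1 mg/mL solution as before, then make two successive twofold dilutions in the same medium. Run uptake for two hours alongside medium-only and lysed wells. As routine quality control, assay LDH in the spent medium and calculate 100 × (treated − medium control) / (lysis − medium control), with 10% as a customary ceiling. Your clearance covers two hours, so retest if you later move to overnight incubation.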